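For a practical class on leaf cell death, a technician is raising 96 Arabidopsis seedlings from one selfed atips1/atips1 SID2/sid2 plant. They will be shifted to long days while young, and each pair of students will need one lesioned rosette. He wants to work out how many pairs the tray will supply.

Most people would treat sid2 as recessive and predict 72. However, dominance depends on trait and background. Selfing gives zero, one or two sid2 alleles in a 1:2:1 ratio, so with respective lesion frequencies a, b and c, the lesioned fraction is a/4 + b/2 + c/4. One defective copy prevents atips1 lesions, making a = 1 and b = c = 0. Expect about 24 usable rosettes. Evidence covers only one allele combination, so induce genotyped heterozygotes beside matched atips1 controls before fixing class numbers.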